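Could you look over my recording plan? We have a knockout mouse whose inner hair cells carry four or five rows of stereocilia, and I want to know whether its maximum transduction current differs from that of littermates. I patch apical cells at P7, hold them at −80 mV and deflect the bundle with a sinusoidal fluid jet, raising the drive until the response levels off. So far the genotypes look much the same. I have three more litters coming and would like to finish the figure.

The four or five rows are what matter here. Such bundles can move poorly in a jet, probably leaving some rows understimulated, so the current may level off before all the channels are recruited. A stronger sinusoid can pull the rows apart and destroy transduction. You read low either way, and a knockout with larger currents could look just like its littermates. Keep the amplitude safe and look for the missing current with an excitatory offset.

1. Build a sweep with two identical bursts separated by a sustained step toward the tallest row. As unvalidated starting values, try five cycles at 50 Hz, a 100 ms step and several seconds between sweeps.
2. Use pilot cells to compare placing the second burst just after the step with placing it on the held offset. Note which drives separate rows, then fix one timing for both genotypes.
3. Watch each bundle as you raise the sinusoid. Stop at the plateau, or sooner if you approach a damaging drive.
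4. Leave that amplitude alone and add a step of about a quarter of its peak drive. Enlarge the step cautiously until the second response stops growing, keeping the bundle together.
5. Measure the mean peak-to-peak currents of the two bursts, I1 and I2. Report both with R = I2/I1, and take the largest reproducible current as your estimated maximum.

Now compare R between genotypes. Values above one suggest that your present protocol misses current. Values near one with flattened peaks support saturation, while lower values suggest adaptation, rundown or damage.

Include sweeps without the step to exclude an effect of repetition. If you hold the offset, check that the negative half-cycle still closes the channels. End with a small stimulus again, reject sweeps taken after splitting or lasting current loss, and label unsaturated responses as lower bounds.

The evidence for this approach is thin, so let your own ratios tell you the size of any gain.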